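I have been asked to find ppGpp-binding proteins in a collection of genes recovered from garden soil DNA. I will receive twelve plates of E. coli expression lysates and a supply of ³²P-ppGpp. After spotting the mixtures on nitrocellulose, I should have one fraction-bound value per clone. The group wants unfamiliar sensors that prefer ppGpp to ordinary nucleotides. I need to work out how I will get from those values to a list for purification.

Normally I would screen without competitor and challenge only the hits with GTP, but that never gives a narrowly missed binder another chance. With pppGpp, a near miss can become a leading hit when GTP is present. This is known only for PurR in E. coli lysates, so I must check it for my probe and library. Reduced background is the likely reason, though run variation could be responsible.

I will plan on two complete passes at about 0.2 nM probe, one containing 100 µM unlabeled GTP. For each plate and pass, I will subtract the mean fraction bound and divide by the standard deviation. Exceeding 2.5 in either earns a purified-protein binding curve, even though many plain hits may vanish with GTP.

First I will run borderline dilutions of a known selective binder in empty-vector lysate beside a typical plate, both ways, three times. Library wells will set the scores, and a GTPase will confirm competition. If GTP adds nothing beyond run scatter, I will screen plain and retest near misses both ways. If it helps, I will run both passes.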